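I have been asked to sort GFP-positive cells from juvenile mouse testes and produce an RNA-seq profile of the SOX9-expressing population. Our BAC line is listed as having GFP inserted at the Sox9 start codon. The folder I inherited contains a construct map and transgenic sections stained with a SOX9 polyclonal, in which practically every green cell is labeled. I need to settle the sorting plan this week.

The profile will only describe SOX9 cells if GFP marks them, and those sections may not establish that. If the construct kept some in-frame Sox9 codons, the antibody could be binding the reporter. Even wrongly expressing cells would then look double positive.

Before booking the sorter, I'll compare transgenic and wild-type sections in single confocal planes, raising the gain to catch dim nuclei. SOX9 should be nuclear here, so cytoplasmic staining that traces GFP would worry me. I'll also sequence a genomic PCR product spanning the 5′ UTR and GFP, translate it, and compare it with the immunogen. Any fusion gets expressed in cultured cells and stained alongside plain GFP.

If the antibody binds it, I'll set the overlap aside and use the Sertoli marker WT1, paired with SOX9 in wild types and GFP in age-matched transgenics. I need double positives divided by all SOX9 or GFP cells, and double positives divided by all WT1 cells. Agreement across a developmental shift in expression would justify sorting, though only as evidence about populations.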